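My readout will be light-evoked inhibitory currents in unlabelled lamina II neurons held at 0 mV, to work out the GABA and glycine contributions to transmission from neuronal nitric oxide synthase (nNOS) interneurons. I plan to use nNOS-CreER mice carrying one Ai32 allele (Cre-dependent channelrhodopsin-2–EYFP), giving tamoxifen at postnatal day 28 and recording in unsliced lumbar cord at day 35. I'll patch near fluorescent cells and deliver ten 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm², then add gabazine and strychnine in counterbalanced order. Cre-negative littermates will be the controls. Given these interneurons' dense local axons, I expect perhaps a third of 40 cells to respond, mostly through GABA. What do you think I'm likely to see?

The recording logic is reasonable. Holding at 0 mV minimizes glutamatergic currents and, with a low-chloride internal solution, gives ample inhibitory driving force. Ten seconds between pulses should limit depression, and counterbalancing addresses antagonist order. Dense axons make connections plausible, but a one-third response rate also requires the light to fire those axons or their parent cells.

At 1.3 mW/mm², blue light delivers about 3 × 10¹⁷ photons/cm² per second. With an effective activation cross-section near 10⁻¹⁶ cm², a 5 ms pulse opens at most about 15% of the channels at the surface. In unsliced cord, overlying tissue and myelin could reduce that severalfold by lamina II. Opening a few percent can suffice in small, high-resistance neurons, but only if channelrhodopsin is abundant.

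Here that is doubtful. Recombination takes a day or more after tamoxifen, leaving perhaps five days for a single allele to supply protein to the membrane and axons, where accumulation is likely to continue for weeks. Visible EYFP does not establish that a cell can reach threshold, and Cre-negative littermates cannot distinguish failed stimulation from absent connections.

I therefore expect far fewer than 13 responders among the 40 cells, possibly none, with any currents tending to be small or unreliable. GABA may well dominate, but there would probably be too few stable responses to apportion the transmitters, and silence would say little about connectivity.

I would revise the plan to allow about four weeks after tamoxifen, dosing earlier if recording age matters. Before collecting the 40 cells, make cell-attached recordings from fluorescent neurons at the intended depth and raise the light, probably to around 10 mW/mm², until each pulse reliably evokes a spike.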